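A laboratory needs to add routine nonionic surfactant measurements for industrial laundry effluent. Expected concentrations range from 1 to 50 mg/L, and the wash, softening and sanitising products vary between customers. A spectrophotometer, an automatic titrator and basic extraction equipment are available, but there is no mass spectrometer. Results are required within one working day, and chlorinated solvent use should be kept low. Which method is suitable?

Use potentiometric titration with sodium tetraphenylborate in the presence of barium chloride, after cartridge concentration and ion exchange cleanup. It suits your titrator, needs no chlorinated solvent and fits within a day, though you will need a nonionic surfactant electrode.

Load about 100 to 500 mL onto a reversed-phase cartridge with adequate capacity, aiming for at least 0.5 mg surfactant. Elute with methanol, pass through cation and anion exchangers, evaporate and redissolve in water. Add barium chloride and titrate with roughly 0.002 to 0.01 mol/L reagent. The cleanup is essential because softeners and quaternary sanitisers also consume titrant. Quench bleach when sampling.

Calibrate with one representative alcohol ethoxylate and report equivalents, since response varies with ethoxylate chain length. Alkyl polyglucosides and very short ethoxylates are largely missed, so check customers' product sheets. Validate with spikes in several effluents, especially near 1 mg/L, and include a quat in the spike to prove the cleanup.

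If low-level endpoints are poor or sample numbers are high, use photometric TBPE cuvette tests after the same cleanup, accepting a little chlorinated solvent. Cobalt thiocyanate uses more solvent and is mainly worthwhile when a permit specifies it. It needs the cleanup too, because cationics inflate its readings.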